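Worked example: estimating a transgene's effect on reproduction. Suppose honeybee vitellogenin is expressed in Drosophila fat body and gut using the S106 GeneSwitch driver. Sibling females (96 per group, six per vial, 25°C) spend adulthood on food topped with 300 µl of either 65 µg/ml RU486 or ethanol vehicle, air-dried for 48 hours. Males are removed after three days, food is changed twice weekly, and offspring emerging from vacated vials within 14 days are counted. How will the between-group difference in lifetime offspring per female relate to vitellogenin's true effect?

GeneSwitch is a modified GAL4 activated by RU486, so treated females differ in three ways: they receive the drug, carry an active driver and make vitellogenin. Ethanol controls for neither of the first two. Could those be negligible? RU486 is a bioactive steroid that can alter egg laying and survival in mated females, exposure is lifelong, and the driver operates in tissues that provision eggs. Lifetime counts accumulate these effects, which could rival the transgene's.

The difference therefore measures all three together and could mimic, hide or reverse vitellogenin's effect. Run background-matched S106 females lacking the transgene on both foods, and estimate vitellogenin's contribution from the genotype-by-RU486 interaction, using vials as replicates.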